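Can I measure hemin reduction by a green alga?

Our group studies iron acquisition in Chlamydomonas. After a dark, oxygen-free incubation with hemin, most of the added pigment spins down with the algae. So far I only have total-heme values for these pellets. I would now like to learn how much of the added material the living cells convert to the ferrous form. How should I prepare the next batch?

Most people would reach for the total-heme reagent and put 40% pyridine straight onto the pellet. That suits totals, where oxidation state is irrelevant. With yeast, however, it causes a creeping rise at 557 nm that exaggerates reduction, most likely as injured cells spill reductants.

Aim to rinse the surface instead. Using deoxygenated solutions in a chamber, give the algae 1–2 minutes in 600 µL of 10% pyridine/0.2 M NaOH, then spin hard. Skip beads and sonication. Transfer 500 µL of the liquid into 125 µL PBS plus 375 µL of 40% pyridine/0.2 M NaOH, so it reaches 20% away from the cells.

Seal 900 µL and record four spectra within 15 minutes. Then add 10 µL of 0.5 M dithionite in 0.5 M NaOH. Percent ferrous is 100 times the corrected A557 before that addition over the value after.

This is a yeast procedure, so validate it for algae. Test 10%, 20% and 40% washes and adopt the weakest that recovers enough heme without drift. Include algae without hemin to check pigment background. Even flat readings cannot rule out a quick burst of reduction during the rinse.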